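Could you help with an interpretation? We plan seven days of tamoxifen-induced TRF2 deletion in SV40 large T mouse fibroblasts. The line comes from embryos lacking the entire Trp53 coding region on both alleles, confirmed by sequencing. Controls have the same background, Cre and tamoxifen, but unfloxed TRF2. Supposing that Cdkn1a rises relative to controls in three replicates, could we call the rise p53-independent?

Most people would ask about Cre or tamoxifen toxicity, but your controls receive both.

Claims of independence also require that the thing switched off is really gone, since a remnant can sustain a response. In speech research, software set to remove vowel variation from a speaker's headphones can leave much of it, probably through processing errors, so unchanged speech needn't be independent of hearing.

Large T likewise leaves p53 in the cell, and sustained uncapping can still induce its targets, probably by activating what escapes inhibition. That requires a gene to supply the protein, and your cells have none.

Large T alone would not justify calling these fibroblasts p53-null, but their genotype does. Compare Cdkn1a with your controls as planned, and report a reproducible rise as occurring independently of p53.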